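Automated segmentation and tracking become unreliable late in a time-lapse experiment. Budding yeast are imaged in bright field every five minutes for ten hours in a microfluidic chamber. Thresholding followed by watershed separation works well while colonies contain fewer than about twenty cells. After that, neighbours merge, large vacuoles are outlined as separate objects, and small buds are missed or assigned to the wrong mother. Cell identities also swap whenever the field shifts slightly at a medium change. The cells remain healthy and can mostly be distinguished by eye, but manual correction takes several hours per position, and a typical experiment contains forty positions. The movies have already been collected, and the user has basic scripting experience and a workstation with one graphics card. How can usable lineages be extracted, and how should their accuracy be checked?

Register the movies, then replace thresholding with a pretrained neural network. If you can distinguish the cells by eye, the data are probably recoverable.

- Correct the shifts first, using translation-only phase correlation in scikit-image, ideally on fixed chamber features. This should remove most identity swaps.
- Compare YeaZ, with its bright-field weights, and Cellpose on ten frames, including crowded ones. If vacuoles or buds still cause errors, correct 20 to 50 difficult crops and fine-tune on your graphics card.
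- Track and assign mothers in Cell-ACDC, which supports both models and manual correction. Check ambiguous buds by their neck over several frames, since the nearest cell is often not the mother.
- Script flags for sudden area changes, large cells appearing from nowhere and budding intervals under about an hour, then review those events.

For validation, hand-annotate colonies from three or four positions not used in training. Report missed buds, merges, identity swaps, correct mother assignments and the fraction of entirely correct cell cycles, split by colony size. Whole cycles matter because 99% accuracy per link leaves only about 30% of 120-frame tracks intact. Aim for roughly 95% correct mother assignments, and check that manual and automatic cycle times agree.

If crowded frames still fail, stop every lineage at a fixed colony size, since keeping only easy tracks biases the results.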